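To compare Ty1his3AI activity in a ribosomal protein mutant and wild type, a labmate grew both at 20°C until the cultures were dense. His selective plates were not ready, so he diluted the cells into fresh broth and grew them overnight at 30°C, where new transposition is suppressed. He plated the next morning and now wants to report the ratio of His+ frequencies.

Start again, and plate directly from exponentially growing 20°C cultures. Warmth suppresses new events, but the existing His+ share dwindles as cells double, so unequal overnight growth could masquerade as altered mobility. Reaching stationary phase may already have cut the apparent rates some sixfold. Pour the plates beforehand, inoculate at 5,000 cells/mL, and schedule each strain for its lag plus eleven doubling times. Verify by density that it is near 10⁷ cells/mL and still growing exponentially. Calculate the ratio from His+ colonies per viable cell in those samples.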